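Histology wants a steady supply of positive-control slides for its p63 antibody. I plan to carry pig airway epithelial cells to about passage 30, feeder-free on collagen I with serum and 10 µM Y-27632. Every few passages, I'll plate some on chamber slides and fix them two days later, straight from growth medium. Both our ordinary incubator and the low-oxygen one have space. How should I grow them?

I'll be accepting long-cultured cells on appearance and a marker, which gives me pause. Such evidence flatters a sample whenever the real goal demands something further, much as stored algae can keep a respectable fluorescence ratio with no measurable photosynthetic electron flow. For these pig cells, the further demand is differentiation. After thirty passages in ambient oxygen they look fine but nearly always fall apart at air-liquid interface, which is why that work needs expansion at 2% O₂.

My cells, though, go from growth medium into fixative. The staining is itself the product, and no later step remains to fail. Growth, morphology and p63 are alike at either oxygen level.

I'll use the ordinary incubator at 37 °C and 5% CO₂, passage as usual, and stain a slide from each batch before handing it over.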